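Staining for F4/80 and CD68 is meant to tell an immunologist which cells are macrophages. In infected mouse skin, however, a late-arriving population, probably of different origin, can carry both markers. Unless you also stain for Ly6G, which distinguishes the newcomers, you count too many macrophages and give them credit for other cells' work. Any marker's reputation is only as good as the range of cells it was tried on.

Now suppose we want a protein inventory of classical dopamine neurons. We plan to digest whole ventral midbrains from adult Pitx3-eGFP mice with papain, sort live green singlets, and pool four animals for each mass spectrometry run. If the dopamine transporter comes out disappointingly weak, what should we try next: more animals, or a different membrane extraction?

Both options leave one label deciding what enters the tube. Whatever else wears that label gets measured under the target's name, however much material we collect. Pitx3 is our F4/80, and our newcomers are mostly medial neurons with little dopamine transporter, or Dat. Roughly half aren't dopaminergic at all. They would dilute dopamine proteins and add glutamate and GABA machinery to our inventory.

Here there is a further problem that skin couldn't have taught us. Dat-low cells can rise from about a tenth of labelled cells in tissue to over half after isolation, probably because long-projecting neurons survive it badly. The evidence for that size is thin, so we need our own figure.

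Next, then, add a Dat-Cre-driven red reporter and collect cells showing both colours, noting that this omits Dat-low dopamine subtypes. Score Th and Dat cell by cell in a sorted aliquot, and compare the proportions with age-matched sections that include the midline.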